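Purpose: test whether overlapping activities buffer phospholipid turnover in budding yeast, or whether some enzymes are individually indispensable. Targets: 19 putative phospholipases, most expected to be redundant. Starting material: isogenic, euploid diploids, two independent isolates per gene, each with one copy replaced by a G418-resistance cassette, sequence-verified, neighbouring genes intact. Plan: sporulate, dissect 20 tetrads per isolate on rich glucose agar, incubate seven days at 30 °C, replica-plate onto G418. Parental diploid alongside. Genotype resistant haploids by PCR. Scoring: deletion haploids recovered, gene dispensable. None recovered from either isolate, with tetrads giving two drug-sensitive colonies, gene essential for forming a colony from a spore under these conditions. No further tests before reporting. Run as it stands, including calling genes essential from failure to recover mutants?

If one of these enzymes really is indispensable, each complete tetrad should give two colonies, both drug-sensitive, in both isolates. So let's see whether a dispensable gene could give us that same plate.

Poor spore viability would kill without regard to the marker. Forty tetrads contain about eighty deletion spores, and we wouldn't lose all of those by chance while their sisters grew. An unlinked recessive lethal would give two survivors per tetrad, but about half the survivors would be resistant. A tightly linked lethal picked up during transformation would fool us, except that it would have to arise in both independent isolates. And if the cassette simply failed to confer resistance, we'd see four colonies on the dissection plate, and the heterozygous diploid wouldn't grow on G418 either.

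Could the construct take out an essential neighbour? That would repeat across isolates, but the replacements are sequence-verified and the neighbours are intact. The cassette might nudge nearby expression, though it would have to all but silence an intact, essential gene to leave no colony at all. Ordinary slow growth doesn't get us there either, since wild-type spores make colonies in two or three days, and seven allows for a mutant growing at less than half that rate.

The likeliest remaining case is a gene needed for germination, or only on this medium at this temperature. That would matter if we were claiming it was essential for vegetative growth in general. But the claim is that it's essential for forming a colony from a spore under these conditions, and such a gene fits that exactly.

What about wrongly calling something dispensable? A resistant spore could carry an extra wild-type copy, but the parents are euploid and the haploids get genotyped. Protein inherited from the diploid could support a few divisions, but hardly the twenty or so that make a colony.

So the scoring claims only what the dissections can show. I'd run it as it stands, including the essential calls as worded.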